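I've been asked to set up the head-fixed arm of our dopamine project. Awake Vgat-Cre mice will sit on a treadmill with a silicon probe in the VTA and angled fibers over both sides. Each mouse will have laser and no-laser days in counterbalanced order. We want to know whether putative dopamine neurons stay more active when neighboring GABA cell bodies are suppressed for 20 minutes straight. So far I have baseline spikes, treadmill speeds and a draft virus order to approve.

The natural first move is to order eArch3.0, since it pumps hard and halorhodopsin is known to inactivate. But those properties don't tell me what these neurons will do after minutes of light in an awake mouse. Arch suppression here can wear off within a minute. If dopamine firing then settled back, I might call it adaptation when the GABA cells had merely recovered. Head fixation and a different probe don't remove that risk.

I'll order Cre-dependent AAV5-eNpHR3.0, whose effect in this population can last half an hour. I'll inject about 0.5 µL per side and leave a minimum of four weeks. My starting illumination will be continuous 561 nm at around 10 mW, through 200 µm, 0.22 NA fibers, with the same exposure for fluorophore-only mice. Any cooler, dimmer setting must first prove that it lasts.

To find responsive cells, I'll use one-second pulses with ten seconds of darkness between them, retaining units whose reduction exceeds 95% of the differences from shuffled light labels.

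Then comes the check I can't skip, because the case for this opsin is slim and other groups' experience is mixed. In pilot mice I'll follow those units through all 20 minutes, plotting 100 × laser-on rate / laser-off rate. I want bins of seconds for minute one, then bins of minutes, so that averaging can't bury a recovery. Being head-fixed can be stressful, so my reference must also be head-fixed, with similar habituation and running.

Each bin gets a one-sample test against 100%, Bonferroni-corrected. I also need the final bins to sit about as low as the first, since movement toward 100% would mean escape. I'll leave acquisition running after offset to catch rebound, given possible chloride loading. If suppression holds, even without full silence, I can interpret the dopamine time course.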